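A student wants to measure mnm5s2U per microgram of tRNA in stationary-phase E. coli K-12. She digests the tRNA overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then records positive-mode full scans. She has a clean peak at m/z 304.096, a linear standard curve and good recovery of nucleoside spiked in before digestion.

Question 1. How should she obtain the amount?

She should count three forms: the free nucleoside at m/z 304.096, its dinucleotide with uridine at 610.121, and an unidentified product 154 Da heavier than the nucleoside. To find the last, she should search the entire run at 458.1 ± 0.2, then check isotope pattern, modified-base fragments and absence from an enzyme-only blank. The total is the sum of each area divided by its own response factor. Assuming equal responses makes it semiquantitative.

Question 2. Would a tiny dinucleotide peak, together with her spike result, prove full recovery?

It would not. Cleaving the dinucleotide apparently also generates the heavier product, so extensive digestion can still leave material uncounted. Her spike never underwent cleavage from RNA and cannot reveal that loss.

Question 3. Can she apply a standard correction?

She cannot, because the evidence is qualitative and comes from one laboratory. She should vary enzyme dose and time to see whether her total holds steady. If the extra forms are substantial and cannot be calibrated, she can report free mnm5s2U as a lower bound.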